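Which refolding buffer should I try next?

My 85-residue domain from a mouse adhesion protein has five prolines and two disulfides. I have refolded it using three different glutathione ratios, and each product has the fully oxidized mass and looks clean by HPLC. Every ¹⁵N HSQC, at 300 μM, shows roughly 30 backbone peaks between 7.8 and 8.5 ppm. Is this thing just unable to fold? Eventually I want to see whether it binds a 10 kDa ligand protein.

Hold off on a fourth buffer, because you may already have folded protein that aggregates. The larger the particle, the broader the lines from its rigid parts, until all you can see are tails, loops and a little unfolded material. Reverse-phase HPLC and ordinary mass spectrometry generally break up these assemblies, so clean results there don't exclude them.

Start with the arithmetic. You should have 85 − 5 − 1 = 79 backbone peaks. Overlap could explain some of your deficit, but seeing only 30 is suspicious.

The most useful thing you can do is rerun your present sample dilute and with CHAPS. Go to about 20 μM first. That costs you fifteenfold in signal, and quadrupling the scans only doubles signal-to-noise, so run overnight or longer and lower the contours. Next add CHAPS in a few increments to about 10 mM, without letting pH or temperature drift. Tally dispersed and total peaks each time, and settle on the mildest condition that gets close to 79. Treat these amounts as first guesses, since support for them is slim and it is unclear how often this problem occurs. Light scattering or gel filtration will help you check your own case.

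A crop of dispersed peaks means you should keep the prep, although disulfide pairing still needs its own check. An intense patch lingering in the middle may be residual aggregate. If you instead find close to 79 sharp peaks that stay huddled even with dilution plus detergent, look into disulfide scrambling, a missing cofactor or your boundaries.

When you reach the ligand, remember that CHAPS could suppress binding. Label the ligand with ¹⁵N and add a slight excess of unlabeled domain in plain buffer. Look for disappearing peaks as well as moving ones. Aggregates can grab things indiscriminately, so run a nonbinding domain alongside, and compare affinities of longer constructs that include or omit yours.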